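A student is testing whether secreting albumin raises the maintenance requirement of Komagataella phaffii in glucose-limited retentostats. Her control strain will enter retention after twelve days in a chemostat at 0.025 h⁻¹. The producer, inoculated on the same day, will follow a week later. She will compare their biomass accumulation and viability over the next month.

1. Would higher maintenance in the producer implicate albumin?

It would be inconclusive. The additional chemostat week alone might nearly double maintenance and lower viability and biomass yield.

2. Doesn't steady state make the cultures comparable?

No. Neither medium washout nor having few extra generations guarantees equal adaptation to near-zero growth.

3. What should she change?

She should inoculate the producer later and switch both after about seven volume changes (280 hours), confirming steady state. Evidence is too thin to define a safe limit, so finding hers requires replicates at different durations.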